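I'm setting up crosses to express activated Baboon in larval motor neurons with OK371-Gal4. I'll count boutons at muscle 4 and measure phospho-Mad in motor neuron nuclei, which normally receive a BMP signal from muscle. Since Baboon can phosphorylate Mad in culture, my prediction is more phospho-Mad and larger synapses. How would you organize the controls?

Allow for the opposite outcome. This transgene abolishes the phospho-Mad gradient in the larval wing pouch, and my own hunch is that it hoards the shared receptor Punt.

Stain driver-only, Baboon and Thickveins-knockdown nerve cords together, normalizing motor nuclei to phospho-Mad-positive neurons outside the driver's domain. Separately, test Baboon's own output by knocking down its preferred substrate, dSmad2, with and without the transgene, then checking whether added signal survives Thickveins knockdown.

If Baboon alone lowers the ratio, interpret your bouton counts as coming from neurons with impaired BMP signaling.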